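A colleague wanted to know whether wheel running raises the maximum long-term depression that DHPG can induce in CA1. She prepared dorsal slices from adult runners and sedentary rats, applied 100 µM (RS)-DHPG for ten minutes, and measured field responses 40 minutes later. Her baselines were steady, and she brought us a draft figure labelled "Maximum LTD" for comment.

The label is premature. Dorsal CA1 has an EC50 of roughly 120 µM, so her treatment should yield only around half the maximum, and any running effect could be a change in sensitivity. She should repeat both groups at 1 mM, with separate slices at 3 mM to see whether the depression has levelled off. That check matters because evidence on the plateau's position is sparse. Ideally, she would add vehicle, 10, 30, 100 and 300 µM, fit Hill curves, and compare maxima separately from EC50 values.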